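Seeing several fluorescent proteins arrive late at the Golgi, a hasty reader would conclude that long starvation slows protein export generally. But if all were released from the same kind of tether, slow release could possibly explain every delay. Cargo that needs no tether can be moving normally.

Similarly, blots and sequencing can both endorse a mouse gene replacement that has accidentally kept a normal copy beside the mutant one. In a heterozygote, the other chromosome supplies normal sequence anyway, concealing the extra copy from both. In each case, further tests repeat the original weakness.

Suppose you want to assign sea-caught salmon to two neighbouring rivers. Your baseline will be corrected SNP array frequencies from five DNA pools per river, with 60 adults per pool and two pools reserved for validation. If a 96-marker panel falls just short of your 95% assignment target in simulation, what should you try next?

It is tempting to add markers until the reserved pools pass. Those pools, however, are measured just as the others are, and a check cannot expose a fault that it shares. Pooling is your common tether. Like the masked mouse gene, an allele may be present without registering, which is probably one reason why pools can make rivers look more distinct than they are. Your first panel may be worse than it appears, and a larger one could pass only on paper.

We recommend spending first on individual genotypes for some pooled fish outside the calibration set. Compare pooled and individual Fst against one fixed population to measure the inflation. For the enlarged panel, reset zeros to 0.025 and ones to 0.975. Then redraw every pooled frequency f from Beta(kf, k(1 − f)), starting at k = 200 and accepting the first draw nearer the other river. Lower k until panel Fst drops by at least the measured excess, and then simulate again.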